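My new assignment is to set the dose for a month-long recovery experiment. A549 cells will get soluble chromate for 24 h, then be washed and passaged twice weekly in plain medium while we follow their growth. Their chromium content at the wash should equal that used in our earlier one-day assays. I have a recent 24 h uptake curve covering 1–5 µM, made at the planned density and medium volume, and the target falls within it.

The month of passaging made me pause. When chromate is supplied throughout such a period, A549 burdens can settle at around a third of the day-one level, and I would have to measure that plateau before matching anything. Here, though, exposure ends at the wash, and the wash is when the burdens must agree. I am matching one 24 h exposure to another under the same conditions.

I will therefore interpolate the dose directly from our curve, apply no correction, and collect a sister well at the wash for routine confirmation.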